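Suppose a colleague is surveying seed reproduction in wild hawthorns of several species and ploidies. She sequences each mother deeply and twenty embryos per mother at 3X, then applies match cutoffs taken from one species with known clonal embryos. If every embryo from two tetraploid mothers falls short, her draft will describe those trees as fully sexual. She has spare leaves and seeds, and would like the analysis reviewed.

Borrowing a relative's cutoff is the usual approach, but it assumes that these mothers' own DNA would pass. Some tetraploid apples mismatch themselves at low coverage enough to make clones look outcrossed, while other tetraploids behave normally. The cause of that genotyping error is unknown. In hawthorn it is a risk to check, using steps adapted from apple.

1. Prepare two 3X replicates of each mother alongside her embryos, ideally from independent extractions. This adds about a tenth to each family's cost.

2. Require 10, 11 or 12 reads per low-coverage call for diploid, triploid or tetraploid mothers, respectively, and 15 in deep libraries. Keep one SNP per 1,000 bp. Score everything against the mother's deep library, treating her homozygous and heterozygous sites separately and requiring 50 of each.

3. Before pooling replicates, compare mothers, including a well-behaved one of the same ploidy. Repeat a lone low replicate. If both are low, verify the deep library's identity and review mapping and calling. Group mothers with a persistent gap separately.

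4. Within each group, fit both cutoffs by fifth-percentile quantile regression on replicates and known clonal embryos. Let the heterozygous cutoff vary with coverage, with its baseline taken from the clones. Embryos passing both are putative clones, and about 5% of clones fail each by design.

5. Where a group lacks known clones, lower its heterozygous cutoff by the gap between ordinary replicates and known clonal embryos. That can be about one point, which may be too little for affected mothers.

The recipe's accuracy in affected families isn't established. Cross-check them by flow cytometric seed screening, which generally agrees with sequencing but may give its own false positives.

If the two mothers' replicates agree with the pool, she should keep the shared cutoffs. If they fall well short, she should use a separate baseline and leave out "fully sexual" until cytometry or deeper genotyping supports it.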